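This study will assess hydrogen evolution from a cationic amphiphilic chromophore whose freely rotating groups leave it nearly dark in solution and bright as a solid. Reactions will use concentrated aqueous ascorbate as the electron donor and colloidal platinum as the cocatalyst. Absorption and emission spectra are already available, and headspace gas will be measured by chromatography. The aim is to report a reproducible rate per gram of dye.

Assembly will be established before any rate is interpreted. Molar ascorbate can dissolve this type of dye despite its ionic strength, so a test in donor alone could give a false negative.

Fluorescence quantum yield will be plotted against added sodium iodide in the reaction medium. The working concentration will lie at the start of the plateau, with particles verified microscopically. Iodide is chosen because it pairs with cationic headgroups while permitting platinum catalysis.

Provisional conditions are 0.1 mM dye, 1 M ascorbic acid at pH 4 and 3 nm particles at about 8 µM platinum, followed by 25 µL of 1 M sodium iodide per millilitre of final mixture. Nitrogen-purged vials will be stirred under white light at 100 mW/cm².

All suspensions will be formed rapidly without heating, since annealing can lower activity around tenfold. That figure comes from a single dye family and will be checked on a split batch.

The primary outcome is moles of hydrogen divided by dye mass and time, compared with matched vials receiving water instead of iodide. Retesting filtered solid and filtrate will locate the activity.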